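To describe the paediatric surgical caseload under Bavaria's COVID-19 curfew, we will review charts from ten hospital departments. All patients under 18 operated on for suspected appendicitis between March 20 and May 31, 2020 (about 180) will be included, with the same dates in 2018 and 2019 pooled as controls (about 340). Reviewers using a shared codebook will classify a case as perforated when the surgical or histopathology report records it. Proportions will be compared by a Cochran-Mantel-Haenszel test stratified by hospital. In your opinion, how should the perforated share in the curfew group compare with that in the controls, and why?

The perforated share should be higher in the curfew group. Perforation becomes more likely the longer appendicitis goes untreated, and families who are told to stay home and fear infection in hospital are likely to wait longer before bringing in a child with abdominal pain.

A higher share could mislead if the denominator had shrunk. If mild cases resolved at home or were treated with antibiotics, the perforated proportion would rise without a single additional perforation. That explanation requires fewer operations, however, and there are about 180 under curfew against about 170 per control year. Barring a large shift in referrals to these hospitals, there is no sign of missing mild cases. Matching the dates takes care of season, and stratification allows for stable differences in how hospitals record perforation.

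The expectation of a higher share therefore holds, and it would represent more children with perforation, most plausibly through later presentation. With these numbers, a rise of roughly eight percentage points would be needed to reach significance.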